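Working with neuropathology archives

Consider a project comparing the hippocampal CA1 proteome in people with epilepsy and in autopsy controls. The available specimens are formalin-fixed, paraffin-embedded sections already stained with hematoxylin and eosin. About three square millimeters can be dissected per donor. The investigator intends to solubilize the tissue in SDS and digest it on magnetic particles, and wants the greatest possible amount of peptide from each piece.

For such specimens, the order of operations matters more than any fine adjustment. Conventional protocols reduce and alkylate the crude extract, but in H&E tissue this may sacrifice up to four fifths of the product. One unproven explanation is that eosin reacts with iodoacetamide and impairs digestion. Purifying the protein beforehand returns the yield to approximately that of unstained brain.

The tissue is therefore de-crosslinked in SDS and Tris alone. The cleared extract receives 200 µg of SP3 beads and acetonitrile to about 70%. After ten minutes of shaking, the beads are washed twice with 70% ethanol and once with acetonitrile, then suspended in ammonium bicarbonate. Reduction with 10 mM DTT and alkylation with 20 mM iodoacetamide take place at this point, followed by trypsin digestion and peptide clean-up.

The evidence base is narrow, and other solvents or alkylating agents may behave differently. A laboratory should test both sequences on matched stained and unstained sections, judging them by fluorometric peptide yield. Protein identifications are a poor guide, as they change little when equal masses are injected.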